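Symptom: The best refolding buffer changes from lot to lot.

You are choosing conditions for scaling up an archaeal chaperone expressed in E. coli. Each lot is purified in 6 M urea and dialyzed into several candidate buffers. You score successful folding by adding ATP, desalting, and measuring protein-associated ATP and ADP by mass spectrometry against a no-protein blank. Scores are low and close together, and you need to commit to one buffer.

Your scores may include host nucleotide that outlasted urea and dialysis, which a no-protein blank cannot detect. Split every lot from every buffer, give ATP to only one half, and process both alike. Subtract the ATP-only blank from the treated half and a buffer blank from the other. Express each nucleotide per recovered monomer, then rank buffers by treated minus untreated occupancy, counting differences within replicate uncertainty as ties. Limited evidence suggests that only traces persist, although these could reorder close scores. If your untreated halves contain negligible nucleotide, look for another cause.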